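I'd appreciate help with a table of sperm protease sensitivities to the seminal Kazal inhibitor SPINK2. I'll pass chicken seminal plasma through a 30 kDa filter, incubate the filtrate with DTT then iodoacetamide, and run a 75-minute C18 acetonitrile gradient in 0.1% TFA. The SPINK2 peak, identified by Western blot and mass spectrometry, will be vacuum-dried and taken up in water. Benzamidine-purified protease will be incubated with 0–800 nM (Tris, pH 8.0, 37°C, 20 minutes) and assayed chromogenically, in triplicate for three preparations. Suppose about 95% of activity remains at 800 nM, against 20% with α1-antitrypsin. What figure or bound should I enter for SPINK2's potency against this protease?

Taken at face value, 5% inhibition at 800 nM would suggest an IC50 well above 800 nM, but that requires the SPINK2 to be folded. Acetonitrile, TFA and drying are unlikely to be the trouble, since small, disulfide-bonded Kazal inhibitors generally tolerate them well.

The damaging step comes earlier. A Kazal domain relies on three disulfides to hold its reactive loop in shape. DTT breaks them, and iodoacetamide caps the cysteines irreversibly, so the protein cannot refold in water. Western blotting and mass spectrometry will still identify this inactive chain, while α1-antitrypsin shows only that the protease can be inhibited. You would expect about 95% residual activity whether native SPINK2 binds tightly or not at all.

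Repeat the purification without DTT or iodoacetamide, reserving those for the mass spectrometry aliquot. Confirm that the product inhibits a susceptible protease such as trypsin, then repeat the titration.

For now, enter no figure or bound, including ">800 nM". Write "not determined; inhibitor was reduced and alkylated."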